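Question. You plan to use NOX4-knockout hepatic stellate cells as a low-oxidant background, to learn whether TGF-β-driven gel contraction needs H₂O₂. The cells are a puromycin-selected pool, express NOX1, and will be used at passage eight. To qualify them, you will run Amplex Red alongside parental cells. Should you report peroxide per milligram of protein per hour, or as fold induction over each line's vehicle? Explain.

Model answer. The plan removes one supplier of a product and judges the effect by a downstream outcome. Wherever another supplier exists, the outcome can survive, and the importance of the first is understated. For example, cells lacking the sorting factor AP-1 can empty their Golgi at normal speed, because cargo escapes in apparently unsorted tubules.

Here the other supplier could be NOX1. Dividing by each line's own vehicle would conceal a steady, high output. If the gels still contracted, we might declare contraction independent of peroxide in cells that had plenty.

I would therefore report absolute rates. NOX4 loss can abolish the TGF-β-induced rise while basal H₂O₂ increases, sustained by NOX1. NOX1 expression needn't change, although the shared subunit p22phox rises. Reports are mixed, so this pool must be tested.

I would compare both lines, with and without 24 hours of TGF-β, and immunoblot for p22phox and the other partners. If knockout output were high and flat, I would add NOX1 siRNA and repeat both assays. Only contraction that persisted with output demonstrably suppressed would support independence.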